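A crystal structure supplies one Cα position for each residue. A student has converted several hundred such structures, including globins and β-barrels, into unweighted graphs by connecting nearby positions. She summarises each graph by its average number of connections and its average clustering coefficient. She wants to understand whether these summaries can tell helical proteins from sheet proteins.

Start from backbone geometry. Consecutive Cα atoms sit 3.8 Å apart. In helices, residues two or three apart lie at roughly 5.1–5.5 Å. In strands, residues two apart lie beyond 6 Å, while partners on adjacent strands lie near 5 Å.

A residue with d neighbours sharing t links has clustering 2t/[d(d−1)]. Averaging gives C, and E links among N residues give mean degree k = 2E/N.

Now connect everything within about 5.5 Å, including consecutive residues. Inside an ideal helix, d = 6 and t = 9, so clustering is 0.6. An ideal sheet resembles a square grid, with d near 4 and almost no triangles. Real proteins show a smaller contrast.

At the customary 7–8.5 Å, the grid gains diagonals and the classes overlap. At 5.0 Å, helices lose their triangles and the ordering can reverse. The averages therefore discriminate only within a narrow interval.

The procedure follows. Scan 5.0–8.5 Å, most densely between 5 and 6 Å, fitting a logistic regression on k and C each time. Select the distance on training data, then report the usable interval and each class's accuracy on unseen families.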